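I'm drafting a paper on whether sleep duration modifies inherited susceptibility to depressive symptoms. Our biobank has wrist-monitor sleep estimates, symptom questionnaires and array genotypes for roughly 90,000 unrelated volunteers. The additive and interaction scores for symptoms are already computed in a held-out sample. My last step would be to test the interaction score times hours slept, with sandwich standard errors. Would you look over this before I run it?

Change what goes into the product. Sleep is heritable, and if depression alters its genetic effects, hours slept carries that reversed interaction into your test. Sandwich errors leave the resulting bias untouched.

Train an additive sleep score, S_sleep, in discovery; it does not carry the reversed term. Provided it predicts sleep in your held-out volunteers, test the product in:

Symptoms ~ additive score + hours slept + interaction score + interaction score×S_sleep + covariates.

Next, rerun both scans and this regression with the traits exchanged, correcting for two tests. Expect reduced power, and favor one direction only when the other was adequately powered yet nonsignificant.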